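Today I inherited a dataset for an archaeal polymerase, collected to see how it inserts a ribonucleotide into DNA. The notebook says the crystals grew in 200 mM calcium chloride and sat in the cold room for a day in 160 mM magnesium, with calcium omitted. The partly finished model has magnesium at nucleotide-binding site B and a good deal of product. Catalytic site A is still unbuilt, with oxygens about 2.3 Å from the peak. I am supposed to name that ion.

Those distances suggest sodium, but calcium would give them too, and this crystal grew in plenty of it. I cannot assume that a day washed it out. Site A can stay around three-quarters calcium while B becomes entirely magnesium. Nor does product help me, since it could have formed during brief visits by magnesium.

My first model will therefore split A into 70% calcium and 30% magnesium. I will let those fractions move without exceeding a total of one, keep the B-factors near the ligand values, and leave both B and product uncoupled from them. Then I will restart from other splits.

Scattering should settle whether calcium is really there. At that composition, sodium or magnesium alone would leave about six electrons unexplained, so I would expect positive difference density or a suspiciously low B-factor. I also want an anomalous map good enough to show the DNA phosphorus atoms.

The evidence for such retention is slim, and this enzyme may behave differently. If I find no excess scattering, I will accept a light ion.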